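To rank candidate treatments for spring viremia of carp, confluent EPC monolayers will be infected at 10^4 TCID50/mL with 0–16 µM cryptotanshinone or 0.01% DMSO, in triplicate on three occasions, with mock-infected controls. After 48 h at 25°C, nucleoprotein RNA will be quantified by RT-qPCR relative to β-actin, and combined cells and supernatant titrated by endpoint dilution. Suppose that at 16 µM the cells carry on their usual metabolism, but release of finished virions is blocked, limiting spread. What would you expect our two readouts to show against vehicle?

Endpoint titration and viral RNA measurement work well as antiviral readouts for lytic viruses spreading through permissive monolayers. They rely on a small inoculum amplifying over several cycles, on healthy host cells and on a stable reference transcript. Spring viremia of carp virus in EPC cells broadly fits. At roughly a million cells per mL of inoculum, the multiplicity is around 0.01, and 48 h allows several rounds of infection.

One concern is that cryptotanshinone could sicken the cells and so mimic an antiviral effect. A large drop in yield by that route would require substantial loss of cells or biosynthetic capacity, which the stipulated normal metabolism argues against. Treated, mock-infected wells can confirm this in practice. Cytopathic loss of β-actin RNA is likelier in the vehicle wells and could alter the size of the ratio, but is unlikely to reverse it.

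A more specific concern is that both readouts include material inside or attached to cells. A release block leaves RNA synthesis intact, and harvesting cells with supernatant can recover trapped infectious virions. This could conceal the effect if nearly every cell were infected at the outset. Here, only about one cell in a hundred starts infected, so most of the vehicle signal comes from later rounds. The founder cells would have to accumulate tens of times their usual output to compensate, which is implausible.

Both readouts should therefore be clearly lower at 16 µM than with vehicle: less nucleoprotein RNA relative to β-actin, and a lower combined infectious titre, with less cytopathic effect. A strong block could give roughly tenfold or greater reductions, although neither signal should vanish and the two need not fall equally. That supports ranking the treatment as active. Identifying release as the affected step would require a single-cycle experiment with cells and supernatant titrated separately.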